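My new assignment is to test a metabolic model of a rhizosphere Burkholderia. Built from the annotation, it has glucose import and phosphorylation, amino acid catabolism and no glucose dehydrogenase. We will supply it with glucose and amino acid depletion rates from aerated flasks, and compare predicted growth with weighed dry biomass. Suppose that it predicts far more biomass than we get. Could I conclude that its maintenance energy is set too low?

A poor conversion from optical density is the obvious suspect, but we will be weighing the cells. What bothers me is that a bulk loss enters the model as a single flux. Any other process hidden in such a measurement makes the named one look larger. In cassava leaves, much of the signal assigned to one photosynthetic intermediate comes from outside the cycle, possibly from a separate pool, and exaggerates an apparent bottleneck.

Here, some vanished glucose may be sitting in the medium as gluconate. I'd be feeding the model carbon that the cells haven't consumed, then inventing an energy cost to burn it off. The conclusion about maintenance wouldn't follow.

A reaction missing from the annotation can still happen in the flask. Such Burkholderia can accumulate gluconate worth roughly 30–90% of the supplied glucose and use it afterwards, though the evidence is too narrow to lend me a correction factor. I'll measure glucose, gluconate and any 2-ketogluconate at every time point, and take sugar carbon uptake as six times the decline in their sum. I'll rerun the model on that before touching maintenance.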